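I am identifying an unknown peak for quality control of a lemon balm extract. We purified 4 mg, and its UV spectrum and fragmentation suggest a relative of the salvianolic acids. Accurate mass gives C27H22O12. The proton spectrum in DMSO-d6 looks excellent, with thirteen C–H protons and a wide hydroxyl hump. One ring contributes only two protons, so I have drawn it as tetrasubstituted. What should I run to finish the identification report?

Hold that ring assignment until you have recounted. Acids of this family can lose individual aromatic and oxymethine signals to broadening in DMSO-d6 while everything else looks excellent. A trisubstituted ring could therefore give your two protons.

Start with the balance: missing H = formula H − observed C–H − exchangeable H. You have nine hydrogens to explain, and a hump does not establish that all nine are OH or COOH. Check the ring's couplings too, since a doublet of doublets near 8 and 2 Hz needs a meta partner.

The most useful step is to add a few microlitres of D2O to the same tube and reacquire. As the hump disappears, look for peaks that emerge. Integrate them against a sharp one-proton signal and count them even if they are broad.

If carbons or correlations are lacking, run HSQC and HMBC at about 328 K and take the carbon shifts from the cross-peaks. These conditions rest on few compounds, so adjust them, or try methanol-d4 or acetone-d6. Write the report once all 22 hydrogens are accounted for.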